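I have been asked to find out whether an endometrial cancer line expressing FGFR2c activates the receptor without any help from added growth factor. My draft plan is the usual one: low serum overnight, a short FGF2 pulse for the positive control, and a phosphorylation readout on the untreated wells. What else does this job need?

It needs wells that stay in 10% serum. In cells like these, overnight starvation can lower both endogenous FGF2 and basal receptor phosphorylation while added FGF2 still works. I could miss a likely autocrine loop with a perfect positive control.

Labs get different results, and some FGF loops in other cell types survive without serum, so I must test my line. I'll compare full serum with 16 hours in 0.5%, staining for FGF2 and measuring the phosphorylation that an FGFR inhibitor removes. If starvation lowers basal signal, I'll keep full serum.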